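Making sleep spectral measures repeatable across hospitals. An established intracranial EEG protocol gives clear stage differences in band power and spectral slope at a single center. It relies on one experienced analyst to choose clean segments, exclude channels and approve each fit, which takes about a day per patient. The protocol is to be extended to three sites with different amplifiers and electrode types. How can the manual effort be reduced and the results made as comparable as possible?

Turn the analyst's decisions into one automated, version-locked pipeline, and keep human review for flagged cases. Tune the rules on previously analyzed patients, then test on held-out ones, aiming to match the analyst as closely as a second human does.

Automatically exclude channels with flat signal, clipping, heavy line noise or frequent spikes, and use clinical labels to drop seizure onset and lesional contacts. Take all clean, consistently staged 30-second epochs at least two hours from seizures, ideally ten minutes or more per stage. Use Welch spectra with 4-second windows and identical specparam settings, and flag fits by residual error. Reviewing flags plus a random 5 to 10 percent makes an hour per patient a reasonable target.

For comparability, use bipolar referencing, one sampling rate and a fit range inside every amplifier's passband, such as 1–45 Hz, or 2–40 Hz if filters require it. Record the same test signal through each system, because hardware filters and noise floors change slopes. Analyze depth and subdural contacts separately, match by region, and make within-contact stage differences the primary outcome, since fixed gain and filter effects largely cancel in log power.

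If the spectra bend, also fit a knee model and compare stages on knee frequency, since that model's exponent may barely differ among N2, N3 and REM. A lower knee in N3 can itself steepen a straight-line slope. Check this in your existing patients first.

Pilot about five patients per site before freezing the settings, and model site as a fixed effect and patient as random. If absolute values must be pooled, ComBat is an option, provided site isn't confounded with electrode type or patient mix.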